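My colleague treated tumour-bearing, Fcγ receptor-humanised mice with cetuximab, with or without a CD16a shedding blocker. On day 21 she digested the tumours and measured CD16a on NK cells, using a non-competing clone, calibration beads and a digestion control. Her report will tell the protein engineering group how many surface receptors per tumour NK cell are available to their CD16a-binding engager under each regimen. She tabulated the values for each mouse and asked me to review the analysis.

Tumour staining misleads when it is used to judge whether shedding was blocked, because synthesis and internalisation also affect it. That question belongs with blood NK cells. Her report, however, asks how much receptor is present in the tumour for an engager to bind, and makes no inference about cleavage. A low value means fewer available receptors whatever produced it. She sampled the right tissue, and blood would not answer her question. She should compare receptors per NK cell between regimens, with each mouse as one replicate, and send the report.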